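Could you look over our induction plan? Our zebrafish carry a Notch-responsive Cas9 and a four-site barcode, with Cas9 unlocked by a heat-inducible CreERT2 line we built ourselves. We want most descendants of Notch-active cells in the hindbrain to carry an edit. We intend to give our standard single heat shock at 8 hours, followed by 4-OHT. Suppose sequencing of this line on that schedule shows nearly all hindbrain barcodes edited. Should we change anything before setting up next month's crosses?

Keep your single shock. In one zebrafish Notch recorder of this kind, a single shock edits only about a fifth of mappable brain barcodes, and broad labelling calls for an early shock followed by 16 short heat pulses. That matters when weak induction leaves many barcodes untouched. Your sequencing, in your own line and target tissue, shows nearly all of them edited, so extra pulses have little to recover. Cycling also favours large deletions, which erase detail that distinguishes clones. Set up the crosses and induce as you normally do.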